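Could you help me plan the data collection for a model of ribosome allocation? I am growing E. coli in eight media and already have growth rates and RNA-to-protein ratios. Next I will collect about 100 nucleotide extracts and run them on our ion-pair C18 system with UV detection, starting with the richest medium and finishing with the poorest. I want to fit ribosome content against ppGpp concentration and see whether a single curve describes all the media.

A quick fit could show a bend that your column created. The ppGpp peak can separate into sharp and flat parts within 30–50 injections, even on a column good for 250. Counting only the sharp part would understate ppGpp in your poor media, which run last.

1. Above all, schedule an EDTA wash every 20–25 injections. Divalent metals are the likely culprit, and solvents barely shift them. Provided the column tolerates pH 8, pump 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and promptly 30 mL of 5% acetonitrile to avoid precipitation. Then do your organic wash and reload the ion-pair reagent until retention settles.
2. Randomize the run order. Track a ppGpp standard's area, width and symmetry from the new column onward, every ten injections. Good ATP and GTP peaks are no assurance. The timing rests on limited evidence, so wash sooner if ppGpp deforms, and suspect damage if EDTA fails.
3. Try extracts spiked at your expected levels, since basal ppGpp may be invisible even after washing. If they fail, retain C18 for the abundant nucleotides and move ppGpp and pppGpp to strong anion exchange. Run a 5 µm, 150 × 4.6 mm column isocratically at 1.5 mL/min in 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile, reading at 252 nm. Allow about five OD600 units per sample, and spike every 10–20 runs because retention shortens.
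4. Filter the cells rapidly into cold acetic acid, as centrifuging disturbs nucleotide pools.
5. Spike frozen samples before extraction. Recovery is (spiked area − unspiked area) / pure standard area. Divide each nucleotide by its own recovery, expecting to lose roughly half the ppGpp.

Fit your curve to the corrected values, and plot the residuals against injection number before interpreting any departure.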